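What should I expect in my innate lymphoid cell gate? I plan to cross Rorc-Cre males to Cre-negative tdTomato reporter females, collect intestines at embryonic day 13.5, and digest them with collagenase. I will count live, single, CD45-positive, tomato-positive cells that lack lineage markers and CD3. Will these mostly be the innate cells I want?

Best answer: Yes, though defining a cell type by a short marker rule is often risky, because other lineages may meet it. In sex-reversing mouse gonads, the usual rule for ovarian granulosa cells also admits a separate, supporting-like population.

That error needs a second qualifying population to be present. In adult Rorc fate-mapping mice, labelled αβ T cells with little surface receptor provide one. They can form roughly 40–80% of the gate, and have to be excluded with CD5.

Your embryos, however, have not yet made mature αβ T cells, and any stray maternal ones lack Cre and are unlabelled. Expect a small population consisting largely of lymphoid tissue inducer cells and their precursors. Set the tomato boundary on Cre-negative littermates, and count with the panel you described.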